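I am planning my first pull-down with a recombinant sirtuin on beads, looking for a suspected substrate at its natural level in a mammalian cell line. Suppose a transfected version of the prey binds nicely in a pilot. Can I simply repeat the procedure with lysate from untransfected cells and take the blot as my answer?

Include cells given nicotinamide before harvest, because that pilot can mislead. Osterix overexpressed in HEK293T cells binds SIRT7 strongly with no treatment, whereas SIRT7 beads catch little endogenous Osterix from MC3T3-E1 cells until the live cultures receive this sirtuin inhibitor.

Why would that be? Most likely the cells' sirtuins remove acyl groups that favor binding, but nicotinamide could instead make more soluble Osterix available. You needn't settle that, since both explanations call for treating intact cells.

For other proteins or lines the advantage isn't established, so run a small nicotinamide-versus-vehicle comparison. You could start from 10 mM for 24 hours, which increases Osterix acylation in primary osteoblasts, and modify it to suit. Incubate 500 µg of each lysate with 30 µg of bait overnight at 4°C, leaving out NAD⁺, and wash five times. Subtract tag-only background and normalize to each lysate's input. A bigger captured share after treatment means that untreated cells were hiding some binding.

Plate both sets now, and look at both before calling anything a negative.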